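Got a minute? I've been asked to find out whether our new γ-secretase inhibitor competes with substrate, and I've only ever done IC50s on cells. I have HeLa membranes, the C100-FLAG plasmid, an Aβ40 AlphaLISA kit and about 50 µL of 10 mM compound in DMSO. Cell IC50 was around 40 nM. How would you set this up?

I'd measure IC50s at several substrate concentrations using solubilised membranes. Express C100-FLAG in E. coli and purify it on anti-FLAG resin, ideally just before each run. Solubilise the membranes in 1% CHAPSO for an hour on ice, clear at 100,000 g, and dilute to 0.25% CHAPSO in pH 7 buffer with 0.1% phosphatidylcholine and 0.025% phosphatidylethanolamine.

Start with 20 µL reactions at 37 °C and about 0.2 mg/mL protein. Find the linear window over four hours, estimate Km using 0.1 to 5 µM substrate, and remeasure the IC50, which may differ from your cell value.

Then cross five substrate concentrations, roughly 0.25 to 5 times Km, with vehicle and eight threefold inhibitor dilutions around that IC50, in duplicate. Keep detergent constant and DMSO at 1%. Diluting 2 µL of compound to 100 µM gives you plenty. Include L-685,458 blanks, and check Aβ40 spike recovery at high C100, which can interfere with AlphaLISA. Frozen substrate may distort the Alpha signal at low concentrations, probably through aggregation, even when it works well at saturation. Spikes can miss this, so check that real low-substrate reactions dilute proportionally, especially before relying on frozen C100.

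Fit inhibition models globally across three runs. Competition should raise the IC50 about fivefold over that range, while a flat IC50 suggests noncompetitive inhibition. If halving the enzyme lowers the IC50, use a tight-binding fit. Even active-site γ-secretase inhibitors can look noncompetitive, because substrate docks elsewhere first, so that result won't locate the binding site.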